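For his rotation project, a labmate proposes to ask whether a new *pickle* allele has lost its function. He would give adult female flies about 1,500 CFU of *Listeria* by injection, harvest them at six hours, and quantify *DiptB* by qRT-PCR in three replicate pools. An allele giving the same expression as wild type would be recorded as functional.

Six hours into this infection, Diptericin levels do not distinguish wild-type females from those lacking Pickle or Pirk, whereas *Attacin D* is higher in the mutants. His plan could thus record a dead allele as functional. He should make *Attacin D* the deciding transcript, include uninjected flies of each genotype, and report values relative to infected wild type. Not all labs get the same result, so he should also test a *pirk* mutant. If *Attacin D* is elevated there, he can score his allele by it regardless of *DiptB*. If not, he should first try another dose, time or transcript.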